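Pulling a protein complex out of cell extract is meant to reveal whether its subunits stay together. The enzyme Akt binds very few copies of one such complex, so even a large change in those copies disappears among the untouched majority. Pulling down Akt itself isolates the copies that matter. In general, a total can conceal sharp differences among its contributors.

Consider a case from vision.

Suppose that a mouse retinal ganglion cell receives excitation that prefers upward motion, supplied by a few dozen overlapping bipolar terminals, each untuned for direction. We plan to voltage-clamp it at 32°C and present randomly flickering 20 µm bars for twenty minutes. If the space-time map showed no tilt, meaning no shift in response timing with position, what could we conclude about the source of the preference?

The recorded current, like the bulk pulldown, merges unlike contributors. Each bar drives many terminals, so their separate widths and surrounds are lost, even under voltage clamp. Here the obstacle is overlap rather than rarity, so many individual inputs must be compared.

An untilted map would argue against a timing gradient, but calling the inputs alike would be unjustified. In models, inputs with identical kinetics produce nearly as much selectivity through differences in field size, orientation or surround, and leave no distinctive mark on this map.

Make the individual inputs the main experiment. Image glutamate release in small dendritic regions during bar noise, using several bar orientations. Extract each input's time course, width at half maximum and surround, and regress each against position along the preferred axis. If size is responsible, fields should widen toward the side where preferred motion exits, while flash kinetics match.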